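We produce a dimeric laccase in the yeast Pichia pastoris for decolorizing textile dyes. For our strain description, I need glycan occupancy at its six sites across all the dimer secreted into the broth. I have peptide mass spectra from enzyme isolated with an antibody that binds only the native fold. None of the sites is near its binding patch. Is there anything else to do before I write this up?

Yes, measure dimer purified through a tag. A fold-dependent antibody selects whole molecules, so even distant sites can read high, potentially by 20 percentage points or more. Evidence is scant and comes from a different protein, so test your enzyme directly. Split at least two independent broths of tagged laccase between antibody capture and tag capture followed by size exclusion. Analyze both identically, calculating glycosylated signal over glycosylated plus unglycosylated signal, and compare each site's gap with batch variation. Put the tag-purified dimer values in your strain description, naming the route.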